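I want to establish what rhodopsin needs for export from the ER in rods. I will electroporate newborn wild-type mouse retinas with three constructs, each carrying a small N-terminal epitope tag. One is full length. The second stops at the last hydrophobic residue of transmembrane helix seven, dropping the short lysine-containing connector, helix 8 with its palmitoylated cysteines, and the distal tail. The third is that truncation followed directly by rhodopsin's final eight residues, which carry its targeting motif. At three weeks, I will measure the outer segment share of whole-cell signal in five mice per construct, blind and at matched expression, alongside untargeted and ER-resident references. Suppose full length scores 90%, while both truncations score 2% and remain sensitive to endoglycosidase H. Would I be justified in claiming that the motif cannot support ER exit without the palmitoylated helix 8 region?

A fall from 90% to 2% is too large to blame on scoring noise with five mice per construct and blind measurement. Matched expression makes overload an unlikely explanation, and the full-length result shows that the tag is tolerated. Endogenous rhodopsin might help carry a mutant outward, but that would mask a defect rather than create this one. If the truncations also resemble my ER reference, their endoglycosidase H sensitivity fits retention there.

To say that the motif cannot work without helix 8, though, I need it to have been available in the cytoplasm on a properly inserted protein. Have I built such a protein? Glycosylation shows that the N terminus entered the ER lumen, but says nothing about the other end. By cutting at the last hydrophobic residue, I also removed the lysine-containing connector, and positive charges beside a transmembrane segment help hold that end on the cytoplasmic side. Helix seven may particularly need this help, since it contains polar residues, including the retinal-binding lysine.

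If that helix fails to anchor, it could slip into the lumen and take the appended motif with it. Quality control would then retain both truncations as misassembled proteins, giving precisely these scores and glycans. Even with correct insertion, eight residues attached directly at the membrane could be too close for trafficking proteins to bind. In either case the rescue would fail without testing whether the motif needs helix 8. I cannot say how likely misinsertion is, but nothing I have measured excludes it.

I would not make the claim, and would report only that this truncation is retained and that directly appending the motif does not rescue it. I will rebuild the pair with the native connector retained and a neutral, hydrophilic spacer replacing helix 8, with and without the motif. Before interpreting their localisation, I will check by protease protection that their C termini face the cytoplasm. Export would show that helix 8 is dispensable, while continued retention would support a requirement, possibly for folding.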